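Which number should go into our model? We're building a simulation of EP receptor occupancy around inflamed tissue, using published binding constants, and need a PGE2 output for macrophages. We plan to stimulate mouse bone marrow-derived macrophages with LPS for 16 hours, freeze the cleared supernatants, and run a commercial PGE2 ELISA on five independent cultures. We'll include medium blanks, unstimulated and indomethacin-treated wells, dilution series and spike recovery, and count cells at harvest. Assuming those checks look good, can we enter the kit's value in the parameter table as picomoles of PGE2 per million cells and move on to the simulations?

What does the model need? It needs molecules of PGE2 itself, because the binding constants belong to that compound. What does the kit record? It records how well the supernatant competes with a tracer for an antibody. Those agree only if PGE2 supplies nearly all the competition.

Could serum or other matrix effects interfere? The blanks, dilutions and spikes should reveal that. Could cell number mislead? Counting at harvest handles it reasonably well. Is freezing a problem? PGE2 keeps well enough in properly frozen samples.

What else could the antibody see? Activated macrophages release a mixture of prostanoids, and sixteen hours allows breakdown products to build up. PGE2 antibodies often recognise close relatives such as PGE1 and PGE3. Those can be made from other fatty acids, whose supply depends on the serum and culture conditions. The kit's cross-reactivity table covers only the compounds tested, and it cannot tell me their abundance in these cultures.

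Would the controls notice? I don't think so. Other cyclooxygenase products would also rise with LPS and fall with indomethacin. They can dilute in parallel with the standard. Added PGE2 would still be recovered normally. Five cultures would just repeat the same bias.

Does that matter here? For showing induction, it would matter little. For occupancy, an inflated amount goes straight into the prediction, and related compounds need not share PGE2's receptor affinities. I am sure these checks cannot establish identity. I am much less sure that the error is large, since these cells do make real PGE2 and labs have had mixed results on whether such kits read high.

So I would not enter the kit value as PGE2 yet. I would first measure a few of the same supernatants by LC-MS/MS, with a deuterated standard and separation from PGD2 and other isomers. If the methods agree, use the ELISA mean. Otherwise, use the mass spectrometry value. Either way, label it as net accumulation over sixteen hours.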